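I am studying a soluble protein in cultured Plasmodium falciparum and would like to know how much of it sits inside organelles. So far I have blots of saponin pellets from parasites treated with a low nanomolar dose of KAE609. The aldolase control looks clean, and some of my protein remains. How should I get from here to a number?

Cytosolic proteins leak unequally, so yours can look organellar even after aldolase has left. Repeat with 1 µM KAE609 for 2 h, alongside vehicle and 100 nM. Use synchronized 30–34 h trophozoites in normal-sodium medium, then add 0.05% saponin validated for drug-dependent aldolase release. The higher dose can clear lingering cytosolic protein while mitochondrial and apicoplast signals persist. Normalize your pellet bands to EXP2, and divide the 1 µM value by the vehicle value. Evidence for this dose is limited, so if retention keeps declining, find a plateau before quoting it.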